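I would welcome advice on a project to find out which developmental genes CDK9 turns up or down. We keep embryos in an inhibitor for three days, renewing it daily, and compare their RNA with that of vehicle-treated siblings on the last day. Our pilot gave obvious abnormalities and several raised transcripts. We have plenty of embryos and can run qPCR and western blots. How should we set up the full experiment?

An RNA level after three days of treatment is the product of the initial inhibition and everything the embryo did in response. Phosphorylation of CDK9's target, Ser2 of RNA polymerase II, can drop and then return despite daily dosing. A transcript can also fall and overshoot while phosphorylation remains suppressed. Your raised genes could therefore be ones that need CDK9.

The most valuable change is to add an early harvest with a matching activity measurement.

First, take RNA and protein from both groups about three hours into treatment, then daily until the end.

Second, probe every protein sample for phospho-Ser2, Cdk9 and a loading control. Include total polymerase II if you can, to distinguish a change in phosphorylation from a change in abundance.

Third, calculate R = normalised treated phospho-Ser2 / normalised control phospho-Ser2 at each age. If R dips and heads back towards one, suspect adaptation. Accumulating Cdk9 would support that idea, although it does not rise in every system.

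Fourth, read regulation from the first RNA samples with R well below one. A gene that drops then is provisionally CDK9-dependent, whatever it does on day three. Persistent abnormalities tell you little about current activity, since early damage can last.

Fifth, seek the same direction with a genetic perturbation, because inhibitors have other targets. Quantify the protein lost, which may be far less than the mRNA lost.

For now, describe the pilot as a response to prolonged exposure that may reflect compensation or restored activity. Evidence for phosphorylation recovery is thin and comes from whole zebrafish larvae in flavopiridol, so let your own series set the timing, ideally in the tissue of interest. A low final R there would make escape from the drug unlikely, while leaving transcript rebound possible.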